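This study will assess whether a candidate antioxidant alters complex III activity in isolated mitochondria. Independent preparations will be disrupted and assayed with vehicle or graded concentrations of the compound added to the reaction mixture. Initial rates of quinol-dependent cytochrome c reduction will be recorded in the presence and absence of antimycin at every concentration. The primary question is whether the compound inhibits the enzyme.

The primary figure will show total, antimycin-insensitive and antimycin-sensitive rates against concentration in common absolute units. Each change in the sensitive rate will be partitioned into the change in total minus the change in insensitive rate, relative to the same preparation's vehicle, with confidence intervals. This is necessary because an antioxidant can accelerate background electron transfer unequally in blocked and working assays, defeating concentration-matched blanks. A reduced total with stable background will count as support for inhibition. A loss explained by increased background will be reported as suspected interference that does not demonstrate inhibition.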